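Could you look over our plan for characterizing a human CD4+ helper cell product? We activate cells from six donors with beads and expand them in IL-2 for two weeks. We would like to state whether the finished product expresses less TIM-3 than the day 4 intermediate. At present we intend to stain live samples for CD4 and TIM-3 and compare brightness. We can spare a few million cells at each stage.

I would add a measurement of the whole cellular pool. In CD8+ effectors cultured this way, TIM-3 can dwindle at the membrane while increasing overall, because much of it ends up inside. Whether CD4+ cells do likewise is uncertain, and your present design could not tell you.

At both stages, apply fixable viability dye and anti-CD4, then halve the sample. Saturate both halves with anti-TIM-3 on ice for 30 minutes, wash, and fix for about 15 minutes in 2% paraformaldehyde. Wash, permeabilize and block with serum. Give one half another 30 minutes with that conjugate and leave its partner in buffer, then wash twice and read them.

Run matching fluorescence-minus-one controls, and titrate the second incubation on TIM-3-negative cells, since permeabilized cells are stickier. From background-corrected medians, calculate finished/intermediate ratios per donor for the restained half (total) and its partner (surface). Validate the total by blotting whole-cell lysates.

Claim lower expression only if the total falls. If only the surface value falls, say that the product displays less accessible TIM-3.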